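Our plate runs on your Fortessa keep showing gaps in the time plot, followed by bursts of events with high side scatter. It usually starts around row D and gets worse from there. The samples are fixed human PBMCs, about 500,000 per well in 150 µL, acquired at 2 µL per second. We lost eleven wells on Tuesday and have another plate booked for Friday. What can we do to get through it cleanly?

My best bet is that cells are settling and clumping while the plate waits. Gaps followed by high side scatter bursts suggest partial clogs that then break free. At 75 seconds per well, row D of a full plate has been sitting for at least 45 minutes.

For Friday:

- Filter samples through 35 to 40 µm mesh just before loading, in PBS with 0.5% BSA and 2 mM EDTA. Resuspend pellets thoroughly before fixing, since fixed clumps won't separate.
- Pause every two rows to resuspend with a multichannel, and run a cleaning well followed by water.
- Set three or four mixes of 75 µL and a wash of at least 400 µL.
- Bring wells to 200 µL and acquire no more than 150 µL. This prevents air intake, the other likely cause, as evaporation lowers the volume in later wells.

Before starting, clean and prime the sampler, then run beads in rows A and H. An unsteady trace with beads points to the instrument, so have us check the probe, fittings and sheath filter.

If gaps return, stop and look at the well. An empty well or bubbles in the line suggest air, while plenty of leftover liquid suggests a clog. If one clean and prime doesn't fix it, transfer the remaining samples to tubes. Bring some along and book an extra 30 minutes.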